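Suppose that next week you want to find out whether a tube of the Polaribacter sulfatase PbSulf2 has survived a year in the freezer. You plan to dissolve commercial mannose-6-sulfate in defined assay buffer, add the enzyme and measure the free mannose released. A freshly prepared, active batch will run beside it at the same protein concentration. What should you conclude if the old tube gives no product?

Before you answer, recall when an empty digest deserves suspicion. There is anecdotal evidence that Polaribacter enzymes that digest pure sulfated mannan can do nothing in unpurified medium from the diatom Conticribra weissflogii. Perhaps other glycans inhibit them, or perhaps the mannan is just too dilute. With that material you would enrich by anion exchange and check recovery of added mannan before believing a negative.

Now look at what goes into our tube. The substrate comes from a bottle, you choose its concentration, and you know every ingredient of the buffer. No diatom exudate is present, so a column has nothing to fix.

Run the ordinary assay, then. Incubate both batches under identical conditions, include a heat-inactivated control, and take several early time points. Convert the signals to concentrations with mannose standards, subtract the control, and compare the initial rates. If the fresh batch releases mannose and the old one releases none, the old enzyme has lost its activity. Discard it and use the fresh batch.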